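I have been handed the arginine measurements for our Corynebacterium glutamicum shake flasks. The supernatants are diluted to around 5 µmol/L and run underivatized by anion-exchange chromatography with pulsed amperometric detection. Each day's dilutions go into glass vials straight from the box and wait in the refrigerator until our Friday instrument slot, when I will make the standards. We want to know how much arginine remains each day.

My instinct is to worry about arginine sticking to glass, but I should look for added signal first. Arginine is barely retained here, and unwashed glass gives a co-eluting peak that grows during storage. It could add roughly 0.6 µmol/L when fresh and 2.5 after a refrigerated week. My oldest samples might read up to half again too high, and Friday's standards would not cancel that.

Those sizes rest on little evidence and the substance is unidentified, so I need my own numbers. I will put pure water in glass and polypropylene vials on Monday, refrigerate them, and inject them on Friday beside fresh blanks. Converting each peak to apparent arginine, b, gives a percentage bias of about 100 × b/C, where C is the true in-vial concentration. At 5 µmol/L, I need b below 0.25 to stay under 5%.

Meanwhile, samples, standards, and blanks all go into polypropylene. I will also run uninoculated medium, alone and spiked at three levels, aiming for 90–110% recovery, and check any medium peak with an independent separation.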